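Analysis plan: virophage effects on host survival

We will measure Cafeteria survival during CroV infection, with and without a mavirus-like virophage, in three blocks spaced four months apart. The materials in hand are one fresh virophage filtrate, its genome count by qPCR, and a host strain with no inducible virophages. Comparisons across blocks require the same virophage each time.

Each block's inoculum will come from one cryopreserved carrier clone, since freezing reportedly inactivates free particles and could make the virophage appear ineffective.

We will expose the host to CroV-free filtrate, allow a week for integration, clone by dilution, and freeze qPCR-positive clones. Before each block, we will induce thawed cells with CroV, then amplify the twice-filtered harvest once in unmodified host (multiplicity of infection: virophage at most 0.01, CroV 0.1). Higher virophage doses can suppress the CroV it needs.

Because freezing damage is poorly documented, we will first test infectivity from both thawed filtrate and an induced archive vial.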